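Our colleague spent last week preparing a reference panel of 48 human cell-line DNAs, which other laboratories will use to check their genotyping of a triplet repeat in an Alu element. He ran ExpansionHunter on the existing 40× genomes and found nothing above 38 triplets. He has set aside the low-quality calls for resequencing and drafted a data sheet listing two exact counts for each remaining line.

The data sheet should wait. At such a repeat, short-read calls can conflict with long-read amplicons in a majority of samples carrying longer normal alleles, probably in part because few reads cross them. Retesting only poor calls is unsafe, as a lost allele can produce a clean homozygous genotype.

He should keep the genomes for SNP haplotyping and remeasure all 48 lines. That means long-range PCR from unique flanking DNA, a gel to record product sizes, and deep long-read sequencing of the purified amplicons. Roughly 3,000 nanopore reads across the repeat per line is a reasonable target. He should then run TRGT with constant boundaries and examine reads for stutter or dropout wherever the gel or haplotype disagrees.

A reference panel also needs a single basecalling model throughout and independent capillary sizing of a subset. Basecalling can move counts by a few units at some repeats regardless of depth, and the offset here is unknown.

The short-read evidence is limited to one locus. His validated counts will show how far it applies to this panel.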